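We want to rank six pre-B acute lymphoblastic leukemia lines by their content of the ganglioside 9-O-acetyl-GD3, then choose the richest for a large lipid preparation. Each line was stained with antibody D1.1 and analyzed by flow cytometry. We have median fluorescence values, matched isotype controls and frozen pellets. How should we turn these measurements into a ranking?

D1.1 recognizes a glycan, and proteins can carry terminal sugars resembling those of the ganglioside. For each line, therefore:

Fluorescence − background = lipid contribution + protein contribution.

An isotype control estimates only background. The protein term is unknown and may vary between lines, so the brightest line need not contain the most ganglioside.

That term cannot be assumed to be zero. On Western blots of pre-B leukemia lysates, D1.1 and M-T6004 detect numerous proteins, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer.

It follows that the two contributions need separate assays. Extract lipids from equal cell numbers, avoiding alkali because it removes O-acetyl groups. Measure 9-O-acetyl-GD3 by thin-layer immuno-overlay or mass spectrometry, and rank the lines on that result.

To investigate disagreements with flow cytometry, lyse cells in 1% Triton X-100 at pH 7.4 and blot with D1.1. Evidence across lines is limited, so your bands may differ. Their intensities cannot be converted into a correction for surface fluorescence.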